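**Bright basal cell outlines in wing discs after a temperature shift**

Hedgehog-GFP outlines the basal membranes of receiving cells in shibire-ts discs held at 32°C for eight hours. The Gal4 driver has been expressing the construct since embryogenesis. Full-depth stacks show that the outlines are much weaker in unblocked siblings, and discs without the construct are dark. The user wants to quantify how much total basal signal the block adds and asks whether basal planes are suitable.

Yes, measure the basal planes. They become misleading when a steady-state pattern is used to locate Hedgehog induced at the start of a block, because that protein forms apically biased puncta without basal buildup. Here expression has run since embryogenesis and the question concerns total basal signal, so these outlines are both expected and relevant.

Select equivalent basal slabs in blocked and unblocked discs imaged with identical settings. Subtract the background from discs without the construct, calculate one mean intensity per disc, and report the difference as basal accumulation of total Hedgehog-GFP.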